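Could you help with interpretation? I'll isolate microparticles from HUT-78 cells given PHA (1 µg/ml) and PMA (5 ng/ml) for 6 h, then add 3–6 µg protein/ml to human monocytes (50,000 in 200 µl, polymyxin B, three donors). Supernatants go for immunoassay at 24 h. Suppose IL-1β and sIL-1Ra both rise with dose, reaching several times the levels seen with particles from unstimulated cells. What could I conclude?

If this conclusion turned out wrong despite clean controls, I would look for something that travels only with the stimulated particles and rises with their dose. Polymyxin B makes ordinary endotoxin contamination unlikely, but it says nothing about other passengers.

My first candidate is the measured cytokines themselves. Each well receives only 0.6–1.2 µg of particle protein. Supplying an illustrative 1 ng/ml would take 200 pg per well, or roughly 0.02–0.03% of that protein. That would be substantial cargo from a T-cell line, which is a poor source of either cytokine, whereas monocytes make both abundantly. I consider this unlikely, and assaying particles incubated without monocytes would readily confirm it.

The better candidate is the stimulants, because PMA partitions into membranes and PHA binds their glycoproteins. Particles from unstimulated cells contain neither. However, most should be discarded with the cells and supernatant. If roughly 1% followed the particles and they were used near their original concentration, monocytes would see about 0.05 ng/ml PMA and 10 ng/ml PHA. I would expect little IL-1β from that, although tenfold more could matter. Carryover is thus an unlikely sole explanation for washed particles, but becomes more credible with a heavily concentrated or unwashed pellet. I would check it by adding both stimulants to unstimulated-cell supernatant before isolating its particles, since a medium-only mock lacks membranes to carry them.

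I would conclude that, per unit of protein, particle preparations from stimulated HUT-78 cells induce dose-dependent release of both IL-1β and its antagonist from monocytes. The likeliest cause is an activation-dependent property of the particles, consistent with the ability of activated T-cell membranes to stimulate monocytes, and the spiked control would secure that attribution. The result would not identify the responsible molecule, extend automatically to primary T cells or establish a net inflammatory effect, which depends on the ratio of antagonist to IL-1β.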